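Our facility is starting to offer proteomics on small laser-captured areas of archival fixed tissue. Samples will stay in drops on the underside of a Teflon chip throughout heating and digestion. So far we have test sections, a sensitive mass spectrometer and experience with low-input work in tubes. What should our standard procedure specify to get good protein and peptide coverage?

Coverage from such tiny samples depends on how much protein is freed from crosslinks, digested and delivered to the column. In tubes, walls take a large share, so people add dodecyl maltoside. A suspended drop barely meets a wall, which probably removes that benefit. Here, expect even a small dose to cost identifications and larger doses to cost more.

Specify **25 mM triethylammonium bicarbonate without detergent, 13 µL per sample**. If collecting directly into buffer, dispense 15 µL and finish within 40 minutes.

Turn the chip over a cold 96-well plate and decrosslink on a lidless block at 90 °C for 40 minutes. After five minutes of cooling, supply 2.5 µL of trypsin/Lys-C at 5–10 ng/µL. Keep the drop hanging for the one-hour, 37 °C digest, because digesting on the tip can cost about half your identifications. Quench with 1 µL of 10% formic acid and load conditioned C18 tips.

Not every laboratory sees the detergent penalty. Validate the procedure with and without it on at least five matched areas each, using independent searches, and leave your tube protocols unchanged.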